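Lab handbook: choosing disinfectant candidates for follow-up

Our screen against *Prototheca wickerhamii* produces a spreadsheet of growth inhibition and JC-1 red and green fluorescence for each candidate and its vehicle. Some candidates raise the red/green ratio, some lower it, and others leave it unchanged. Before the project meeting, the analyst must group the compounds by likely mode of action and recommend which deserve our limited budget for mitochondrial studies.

The usual approach is to label the three groups hyperpolarizing, depolarizing and inactive on mitochondria. That could misdirect the budget, because in this alga even the depolarizer CCCP can raise the ratio. The evidence for this is narrow, so let our own controls decide whether the groups mean anything.

1. Rerun candidates beside vehicle and several CCCP concentrations under identical staining conditions. This matters most, because it tests whether the dye reports a loss of potential in our cells.
2. Include dye-free treated cells and subtract background, since compounds may contribute fluorescence.
3. Compute R = red/green and F = R(treated)/R(vehicle) within each replicate. View both channels, because a ratio hides which one moved.
4. Judge CCCP before sorting anything. An F clearly below 1 permits provisional conventional labels. If F is near or above 1, or CCCP is missing, use only "ratio increased," "ratio decreased" and "ratio unchanged." Swapping the conventional labels is unsafe, as staining may be unrelated to potential.
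5. At the screening dose and time, stain separate aliquots with propidium iodide and DCFH-DA. Increased oxidation makes mitochondrial involvement more plausible, while permeabilization could account for altered JC-1 staining by itself.
6. Obtain electron micrographs where feasible, including for growth inhibitors with flat ratios. Mitochondria can be damaged without a clear dye response.
7. Require a second potential-sensitive probe, passing its own uncoupler check, before finalizing any directional label. Neither oxidation nor morphology supplies a direction.
8. Recommend candidates on growth inhibition and the combined evidence. If CCCP raised the ratio, tell the meeting that the shifts may reflect mitochondrial perturbation but do not show whether or how potential changed. If it was omitted, mark the assay as unvalidated and note its paradoxical behavior in this species, so nobody budgets around an unsupported mechanism.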